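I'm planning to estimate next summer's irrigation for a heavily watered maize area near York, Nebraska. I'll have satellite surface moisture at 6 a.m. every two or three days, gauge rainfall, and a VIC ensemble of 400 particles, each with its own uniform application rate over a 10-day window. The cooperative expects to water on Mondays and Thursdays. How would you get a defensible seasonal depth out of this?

Ask the cooperative for its start and stop times, and let your particles irrigate only during those hours on Mondays and Thursdays. Each particle's rate is then its proposed depth divided by the watering hours in the window.

This matters because pulses leave the observed soil wetter than the same depth delivered uniformly, and uniform particles make up the gap with extra water. In VIC simulations of conditions like yours, twice-weekly watering comes out about a third too high, so a true 300 mm would read near 400 mm while still tracking the weeks beautifully. The correct schedule usually cuts the bias to around 15% or less.

Findings vary among labs, so measure your own model's response. Run 300 mm uniformly, 300 mm on the cooperative's schedule, and 360 mm uniformly. Call the mean moistures at your observation times A, B and C. For a roughly linear response, the timing error is 60 × (B − A)/(C − A) mm.

Then lengthen your windows to about 24 days to reduce bias from noise, and retrieve the season with the Monday and Thursday particles.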